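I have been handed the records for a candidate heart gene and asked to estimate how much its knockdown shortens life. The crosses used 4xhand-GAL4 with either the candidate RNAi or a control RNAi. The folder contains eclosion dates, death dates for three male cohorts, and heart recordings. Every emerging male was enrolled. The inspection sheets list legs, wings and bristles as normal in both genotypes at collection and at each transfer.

A hand-derived driver can act in the wing hearts as well as the heart, so survival data like these can contain two causes of early death. With Stim or Orai knockdown, the wings blister or tear, flies probably get stuck, and the apparent deficit can more than double. If I were facing that, I would ask for new cohorts with both wings removed from every fly at eclosion, controls too, and a tinC-GAL4 comparison.

Here, though, the wings were normal at collection and stayed that way. Since every male was enrolled, nobody created that appearance by discarding damaged flies. I have no wing damage to account for and no reason to request clipping.

I will analyze the intact flies as usual. I will count age from eclosion, draw Kaplan–Meier curves, and subtract the knockdown median from the control median within each cohort. I will report those deficits with their spread and compare them with the heart recordings, remembering that survival alone cannot establish which tissue is responsible.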